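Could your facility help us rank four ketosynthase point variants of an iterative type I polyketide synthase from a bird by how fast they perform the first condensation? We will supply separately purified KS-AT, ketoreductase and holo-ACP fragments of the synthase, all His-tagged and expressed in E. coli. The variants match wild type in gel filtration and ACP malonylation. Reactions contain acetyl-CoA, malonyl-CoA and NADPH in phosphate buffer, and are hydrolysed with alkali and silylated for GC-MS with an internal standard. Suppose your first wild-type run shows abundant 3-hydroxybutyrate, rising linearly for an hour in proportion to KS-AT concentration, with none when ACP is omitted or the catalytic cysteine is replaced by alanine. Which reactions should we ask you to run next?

One condensation between an acetyl starter and malonyl-ACP gives acetoacetyl-ACP. Reduction and alkaline hydrolysis then release 3-hydroxybutyrate, so the product in the wild-type run is the one I would expect from the step you want to rank.

Proteins purified from E. coli could bring along enzymes that make the same compound from CoA esters. However, the signal disappears without ACP and with the cysteine replacement, which argues strongly against both a host thiolase and a contaminating ketosynthase. Some starter might arise through malonyl decarboxylation, but forming the four-carbon product would still require the condensation of interest.

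Counting a single product works most simply for an enzyme that extends once, whereas this synthase is iterative. Could the diketide be disappearing into longer chains? In the intact enzyme I would worry about that, but your mixture contains no dehydratase, so the normal route should stall at hydroxybutyryl-ACP. Abundant product accumulating linearly for an hour also fits an endpoint better than a passing intermediate. Hydrolysis collects both bound and released material, and the linearity suggests that available ACP is not running out.

The measurement also depends on the ketoreductase keeping up. Since the rate is proportional to KS-AT concentration, reduction does not appear limiting, and slower variants would demand less of it. That proportionality alone cannot distinguish the two domains in the fragment, but matched malonylation makes acyl transfer an unlikely source of differences. Matched gel filtration similarly argues against gross misassembly.

I would ask us to run the four variants alongside wild type in the existing assay, in triplicate, at equal KS-AT concentrations within the proportional range and with shared ACP and ketoreductase batches. We would sample at 0, 10, 20, 40 and 60 minutes and rank the slopes of internally standardised 3-hydroxybutyrate per unit enzyme. My one check would be to repeat any variant faster than wild type with doubled ketoreductase. I am fairly confident this will rank first condensation under these conditions, with indistinguishable slopes reported as ties.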